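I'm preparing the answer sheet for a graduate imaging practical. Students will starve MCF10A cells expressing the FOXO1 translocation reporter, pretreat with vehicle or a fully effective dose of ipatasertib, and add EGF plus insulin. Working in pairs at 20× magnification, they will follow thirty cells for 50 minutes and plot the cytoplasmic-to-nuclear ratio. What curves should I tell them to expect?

Your students will block one enzyme, stimulate many, and immediately watch something downstream. A flat line follows only if that enzyme is the sole cause of the movement throughout the observation. Any other input, however short-lived, will show through the block.

With these cells and growth factors, one does show through, so expect both curves to rise. Kinases other than Akt probably cause some early export, and the reporter becomes Akt-specific only after about an hour. The ipatasertib curve subsides around then and stays low, while the vehicle curve remains high. Stopping at 50 minutes, the class could easily conclude that the drug had failed.

Let the microscopes run on, ideally for six hours, and add an unstimulated well and a stimulated well pretreated with MK2206. Rehearse once, since the height of the transient has to be measured in your own setup. Have students confirm that both inhibitor curves have settled, then take each cell's median over 90-360 minutes and subtract its baseline. The sheet should predict an early rise in all stimulated wells, with late scores near or below unstimulated cells for both drugs.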